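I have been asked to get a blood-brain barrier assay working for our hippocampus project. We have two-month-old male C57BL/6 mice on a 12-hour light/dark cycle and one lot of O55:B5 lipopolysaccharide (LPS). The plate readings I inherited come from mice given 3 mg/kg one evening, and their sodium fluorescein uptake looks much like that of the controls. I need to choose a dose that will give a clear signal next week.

My instinct is to try 5 mg/kg, but a single injection strong enough to cause leak can also kill mice, and there may be no useful dose in between. I will repeat a smaller one instead: 2 mg/kg intraperitoneally, an hour after lights-off, on Monday and again on Tuesday. I will measure fluorescein uptake on Wednesday, 24 hours after the second injection. That should give steady leak with deaths rare. Since results differ between laboratories, I will first check survival and separation from vehicle controls in a few animals.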